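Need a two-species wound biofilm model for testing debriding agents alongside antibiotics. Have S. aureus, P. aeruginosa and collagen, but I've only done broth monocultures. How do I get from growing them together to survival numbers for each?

I'd grow both in collagen gels, treat, digest the gels and count on selective agars. Set 200 to 300 µL of neutralised type I collagen, about 2 mg/mL, per well of a 48-well plate for an hour at 37 °C. Use equal parts fetal bovine serum and peptone saline as wound fluid.

Add about 10^5 CFU of S. aureus and 10^3 of P. aeruginosa, cover thinly with fluid, and incubate statically at 37 °C for 24 to 48 hours. Pilot this untreated, because Pseudomonas often takes over. If it does, lower its inoculum or give S. aureus a head start of 6 to 24 hours.

Compare vehicle, debrider, antibiotic and combination, starting with 24 hours' exposure and three gels each on three days. Save the fluid and rinses for counting, since released cells may be alive.

Digest with collagenase, about 1 mg/mL for 30 to 60 minutes at 37 °C, checking once that it spares viability. Pellet and wash to remove antibiotic, then vortex and briefly bath sonicate. Plate tenfold dilutions on mannitol salt agar for S. aureus and cetrimide agar for P. aeruginosa, reading at 24 and 48 hours. Compare with TSA initially, as selective agars can miss injured cells.

CFU per gel is colonies times dilution factor times suspension volume, divided by volume plated. Report each species' log reduction against vehicle.

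S. aureus clumps can survive processing and give one colony each, so a debrider that splits them may mask killing. Higher counts with debrider alone than vehicle suggest this. Before concluding that the combination adds nothing, compare the plated suspensions microscopically. If clumping differs, repeat with every arm dispersed until they match, checking that viability is spared.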